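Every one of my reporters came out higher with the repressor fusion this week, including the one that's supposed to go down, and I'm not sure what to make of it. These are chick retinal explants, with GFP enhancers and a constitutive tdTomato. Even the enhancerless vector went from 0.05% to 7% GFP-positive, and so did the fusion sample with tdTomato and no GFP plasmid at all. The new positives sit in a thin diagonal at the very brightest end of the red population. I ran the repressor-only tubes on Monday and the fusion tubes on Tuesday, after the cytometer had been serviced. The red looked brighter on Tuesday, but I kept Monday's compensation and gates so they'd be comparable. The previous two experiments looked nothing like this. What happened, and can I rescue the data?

This is almost certainly tdTomato spilling into the GFP channel, since it appears without any GFP plasmid. Servicing changed the instrument response, so Monday's compensation no longer fits. The data are probably recoverable.

1. Recalculate Tuesday's compensation from the raw files, using your no-GFP fusion sample as the tdTomato control, plus that day's GFP-only control if available.
2. Exclude events saturating the red detector, which cannot be compensated.
3. Reset each day's gates on its own controls, using comparable red percentiles. The diagonal should flatten and the enhancerless vector return to baseline.
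4. Check that your known repressed reporter now drops.

If the diagonal persists, analyze only moderately red cells in both groups. Because treatment and day are confounded, treat the rescued result as supporting evidence, and repeat with both conditions and fresh single-color controls in one session.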